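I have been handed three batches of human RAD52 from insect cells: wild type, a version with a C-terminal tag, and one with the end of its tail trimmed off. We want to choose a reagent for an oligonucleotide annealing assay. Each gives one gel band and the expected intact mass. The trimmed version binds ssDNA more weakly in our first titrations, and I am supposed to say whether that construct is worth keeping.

Before ranking these, I need to know what is in each tube. RAD52 can form open and closed rings that match by SDS-PAGE, intact mass and CD. Closed rings can bind ssDNA roughly tenfold more weakly and lack RPA stimulation. C-terminal deletions can enrich them, so my trimmed construct might simply contain fewer open rings.

Labs disagree here, and some preparations are entirely closed, so I should check all three.

I will run each on Resource S in 25 mM HEPES pH 7.0 with reductant, using 0.2–0.6 M NaCl. Open rings should elute first, but tagging and trimming alter charge, so I need electron microscopy class averages too. I cannot trust gel filtration to separate the forms.

If both appear, I will hold the salt at the first peak for five column volumes, resume, and gel-filter the pools separately. Then I will titrate open against open, counting ten subunits per ring.

If the gap vanishes, the construct may be usable after separation. If it persists, the missing residues may contribute something further, which needs direct testing.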